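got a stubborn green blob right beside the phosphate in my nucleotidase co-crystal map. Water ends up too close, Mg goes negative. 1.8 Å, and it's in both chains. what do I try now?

My first try would be a second, partly occupied position of the phosphate. A peak too close for water that won't support Mg often belongs to the ligand itself. Delete the trial atom, refine, and measure from the peak to the nearest atoms.

- If it is under about 1.8 Å from an oxygen, especially with negative density or high B factors on the phosphate, build two conformers. Start at 70:30 and refine occupancies summing to one.
- If it is about 2.0 to 2.4 Å from an oxygen and has no coordination shell, try a water present only when the phosphate is absent. Give them different altlocs and complementary occupancies so they stop repelling each other.
- If several oxygens surround it in roughly octahedral geometry, try a metal at half occupancy. Distances near 2.1 Å suggest Mg, and 2.4 Å suggests Na. They scatter almost identically, so full Na would go negative too.
- If density runs continuously outward from an oxygen and you added nucleotide, try a little uncleaved substrate.
- If you used a slowly hydrolysed analogue and the peak is within bonding distance of phosphorus, opposite a weak leaving group, try substrate plus inverted product. Take the product model from the same co-crystals, aged without fresh analogue until the leaving-group density disappears, since added product may adopt a relaxed pose that misses the peak.

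Accept the model that flattens the difference map with sensible geometry and B factors in both chains, as R-free will barely move. If it stays ambiguous, calculate a polder map omitting the phosphate and compare the shape with your buffer and cryoprotectant components. Failing that, leave it unmodelled and note it in the deposition.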